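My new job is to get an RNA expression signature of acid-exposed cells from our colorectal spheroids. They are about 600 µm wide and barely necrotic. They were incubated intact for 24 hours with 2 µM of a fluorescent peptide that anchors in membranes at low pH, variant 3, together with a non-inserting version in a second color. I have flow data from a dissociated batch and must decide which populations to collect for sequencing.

I must gate on probe-positive, control-negative cells after spectral compensation, then compare them with probe-negative cells. It is tempting to think that deep cells stain faintly, but day-long retention of this peptide, pHLIP, should outweigh its limited penetration. I expect the acidic core to be brightest by far, with a trough at about 50-100 µm and a moderate rim that adsorbs both peptides. Gating on pHLIP alone would contaminate my signature with rim cells. The evidence covers only one line, so I will first verify those zones in equatorial sections.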